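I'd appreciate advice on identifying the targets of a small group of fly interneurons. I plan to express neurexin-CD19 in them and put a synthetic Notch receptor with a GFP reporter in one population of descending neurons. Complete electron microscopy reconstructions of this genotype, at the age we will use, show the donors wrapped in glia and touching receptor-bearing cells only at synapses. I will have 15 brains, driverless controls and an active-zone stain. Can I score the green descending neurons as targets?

Yes, you can. This kind of tracing misleads when donors touch receptor-bearing cells with which they form no synapse. In the antennal lobe, for example, overexpressed neurexin fusions can label neurons of the wrong glomeruli. Results there differ between labs, which is why one normally checks a ligand against known non-partners.

Your reconstructions have already settled that question. The receptor needs contact, and every contact between your donors and the receptor-bearing cells is a synapse. Neither ligand along the axon nor an unusually large amount of it could reach a non-partner's receptor.

Carry out the experiment as designed. Use the stain to confirm that the fusion reaches the terminals, and image experimental and driverless brains with identical settings. Identify each descending neuron that is labeled above background, and report the fraction of the 15 brains in which it appears. A dark cell may still be a partner that the reporter missed. Keep the neurexin construct, and score the cells labeled above background as synaptic targets.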